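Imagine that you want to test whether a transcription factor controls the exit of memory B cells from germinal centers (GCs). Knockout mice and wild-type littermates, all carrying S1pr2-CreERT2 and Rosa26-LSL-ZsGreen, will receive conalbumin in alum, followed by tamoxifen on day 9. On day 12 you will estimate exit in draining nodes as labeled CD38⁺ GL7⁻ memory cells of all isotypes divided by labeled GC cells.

**1. Would a lower ratio in the knockout demonstrate impaired exit?**

It would not by itself. Activated B cells are labeled too, and around half of the numerator can be cells with little recent division, possibly of non-GC origin. Losing those would lower the ratio even if highly divided memory were unchanged.

**2. What should you establish first?**

Find out whether either genotype has a mixture, as this result varies from lab to lab. Stain IgD, IgM, CD80 and PD-L2, including controls without tamoxifen and with adjuvant alone. The label is probably adequate if memory is largely switched or CD80⁺ PD-L2⁺ and labeled activated cells (CD38⁺ GL7⁺ IgD⁺) are rare. Otherwise, sequence labeled IgD⁺ memory. Widespread, heavy mutation favors GC origin, whereas many nearly unmutated antibodies suggest mixed origins.

**3. How do you estimate exit from a mixture?**

Introduce Vav-tTA and tetO-H2B-mCherry into both genotypes and give doxycycline over days 6 to 12, so dividing cells dim. Count labeled memory as dim as GC cells, avoiding isotype gates, which would confuse altered switching with altered exit. Divide this predominantly GC-derived count by labeled GC cells and compare genotypes.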